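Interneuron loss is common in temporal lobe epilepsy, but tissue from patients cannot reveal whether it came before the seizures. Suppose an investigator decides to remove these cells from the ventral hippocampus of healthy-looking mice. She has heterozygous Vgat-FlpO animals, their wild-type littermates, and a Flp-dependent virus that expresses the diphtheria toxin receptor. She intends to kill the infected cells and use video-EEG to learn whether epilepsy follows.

Her essential controls are carriers that undergo the same surgery and keep their interneurons. Injected, implanted heterozygotes can seize without ablation, and she should be prepared for half or more to do so. Wild-type littermates cannot reveal that background. The evidence rests on one colony, and the roles of the insertion, surgery and other mutations remain uncertain, so each laboratory must check its own animals.

Randomize carriers among receptor virus with toxin, receptor virus with saline, and reporter virus with toxin. Let them recover for two weeks, then record continuously for at least one week before dosing and four weeks after. Examine each week separately. Widespread ablation can provoke severe early clusters, whereas later rates may lie close to those of unablated carriers.

Use seizure frequency, because the proportion of mice seizing may already be high. The effect equals the mean of (after − baseline) in ablated carriers minus the same mean in control carriers. Where seizures precede dosing, the strongest permissible conclusion is that ablation aggravated existing epilepsy.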